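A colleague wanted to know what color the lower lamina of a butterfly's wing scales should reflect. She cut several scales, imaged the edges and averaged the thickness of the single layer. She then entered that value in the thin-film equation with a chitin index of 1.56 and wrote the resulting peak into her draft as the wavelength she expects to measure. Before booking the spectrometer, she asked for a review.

Add 40–80 nm to the calculated peaks and troughs, and report those ranges. The ideal equation gets the spectral shape right, but real laminae tend to reflect as though they were 20–25 nm thicker than their sections, so the draft's peak is probably too blue. The cause is unknown. Slight tilt hides only about 1 nm, and subtracting metal coating widens the gap.

Because results from other labs are mixed, she should pair sections with spectra at several thicknesses, fit her own offset and test it on specimens excluded from the fit.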